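What do the molecules you aren't interested in do to your result? Feed trypanosome parasites acetate made with heavy carbon, and they use it to make fatty acids. Yet the total shows no detectable enrichment, probably because a large unlabelled supply, some taken from serum, overwhelms the newcomers.

Or take the kinase Akt, which changes the makeup of a protein complex but binds very few copies. Collect all the copies and you see nothing. Collect those attached to Akt and the change appears. Each time, bystanders set the size of the answer.

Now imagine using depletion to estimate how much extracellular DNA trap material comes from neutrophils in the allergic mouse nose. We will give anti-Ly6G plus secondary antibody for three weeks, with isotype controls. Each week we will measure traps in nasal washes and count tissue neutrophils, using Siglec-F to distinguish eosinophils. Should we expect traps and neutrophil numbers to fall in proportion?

Notice that we're treating everything in one count as interchangeable. Where it isn't, the unaffected portion makes a deep, selective change look shallow. Nasal neutrophils include a Siglec-F+ subset that forms traps more readily. If those go, they're our Akt-bound complexes, and the remaining neutrophils are our bystanders. Traps could fall much further than the count, and scaling up from that count would exaggerate what the average neutrophil contributes.

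And this regimen can deplete Siglec-F+ cells more consistently than Siglec-F− cells over weeks. We don't know why, and results from different laboratories are mixed, so you must check. Stain Ly6G after permeabilising, because treatment hides it on the surface. Call Siglec-F+ cells eosinophils only if they lack Ly6G. Then, on days 7, 14 and 21, report each neutrophil subset's depletion separately, and read the trap measurements against whichever population was actually lost.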